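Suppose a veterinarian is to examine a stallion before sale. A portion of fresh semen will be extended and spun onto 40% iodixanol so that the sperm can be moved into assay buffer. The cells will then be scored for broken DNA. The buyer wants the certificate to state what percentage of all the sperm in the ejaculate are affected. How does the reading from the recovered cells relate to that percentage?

A figure obtained by hastily reaching for a selective gradient would make this stallion look better than he is. Following the cells through the tube shows why.

First, let the portion contain N sperm, of which a fraction f have fragmented DNA. There are fN fragmented cells and (1 − f)N others.

Second, let the preparation recover a fraction a of the fragmented cells and a fraction b of the others. Assuming that handling itself breaks no DNA, the assay reads

r = af / [af + b(1 − f)].

Third, note that when a equals b, they cancel and r equals f. A preparation lowers the reading only by recovering fragmented sperm less efficiently than the rest.

Fourth, consider density. Good stallion sperm mostly lie between the densities of 20% and 30% iodixanol, and dead or fragmented ones mostly between 30% and 40%. Both groups therefore stop on a 40% cushion, with only about one cell in twenty-five passing through. Thus a and b are both close to one, and r is close to f.

Fifth, ask which result the job requires. Someone preparing improved sperm needs a to be much smaller than b, and the cushion fails them. They should load the semen at 30% between 40% and 20% layers and take the 20%/30% interface, where r is ordinarily about f/3. This certificate, however, concerns all the sperm in the ejaculate. Selection could turn a true 15% into a misleading 5%, whereas the cushion preserves the proportion the buyer asked for.

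The procedure follows directly. Mix the gel-free semen, extend a portion, and layer it over 40% iodixanol, made from two parts 60% stock and one part isotonic buffer. Centrifuge at 1,000 × g for 20 minutes, recover the whole band and resuspend it evenly. Score those cells and put that percentage on the certificate.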